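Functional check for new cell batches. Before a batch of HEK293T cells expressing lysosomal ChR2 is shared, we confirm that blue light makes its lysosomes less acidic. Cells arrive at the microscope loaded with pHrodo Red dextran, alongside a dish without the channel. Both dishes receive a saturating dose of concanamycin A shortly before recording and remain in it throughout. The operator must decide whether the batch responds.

1. Treat ChR2 as a proton leak in this assay. It acidifies lysosomes when V-ATPase is active, which is why drug-free alkalinisation calls for NpHR3.0. Concanamycin A blocks V-ATPase, so that complication is absent and ChR2 is suitable.
2. Begin promptly and keep the interval after drug addition constant. Blocked lysosomes gradually lose acidity, and the channel needs a remaining gradient to produce a signal.
3. Record a baseline in the red channel with the blue light off, so that the starting value represents unstimulated cells.
4. Stimulate at 488 nm and continue recording for about three minutes. Use the lowest power that gives a clear response, to limit light damage.
5. Treat the channel-free dish identically, because bleaching and the inhibitor can both dim the dye.
6. Subtract background and divide each trace by its baseline to obtain F/F0. This allows for differences in dye loading.
7. Pass the batch if illumination produces dimming clearly beyond the control. pHrodo loses fluorescence as pH rises, so this is the expected alkalinisation.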